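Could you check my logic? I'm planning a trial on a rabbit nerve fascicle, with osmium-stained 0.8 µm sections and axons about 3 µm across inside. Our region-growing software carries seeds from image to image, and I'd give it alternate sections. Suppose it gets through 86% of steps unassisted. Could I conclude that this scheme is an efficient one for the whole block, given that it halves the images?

That percentage wouldn't tell you. You have a chain in which each link starts from the last, and you are making the links fewer by making them longer. The repair work in such a chain is the number of links multiplied by the chance that one breaks. Halving the first helps only if the second less than doubles.

Here the links are seed transfers, and 86% success means 14 stops per hundred. With axons like yours, consecutive sections can need only about five per hundred, or ten over the same distance. The likely explanation is that a tiny interior needs little drift or distortion to escape its seed. Your respectable score could thus commit you to the more troublesome scheme.

Below about 4 µm, leaving sections out adds corrections overall, by roughly 35% for alternate sections. That size is thinly supported, so extend your trial to all sections, every second and every third, keeping the same axons and nerve length. Include a fair share of the smallest fibers, and judge by total stops. Unless those totals favor skipping, trace the block at 0.8 µm throughout.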